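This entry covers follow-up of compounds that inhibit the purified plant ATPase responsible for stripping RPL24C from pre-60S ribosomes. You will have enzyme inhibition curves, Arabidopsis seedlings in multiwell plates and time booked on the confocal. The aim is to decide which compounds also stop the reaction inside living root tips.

Most people would look for extra cytosolic RPL24C-YFP, following yeast and human precedent. In Arabidopsis, that signal starts high and drops when release is genetically blocked, so you could discard real inhibitors.

1. Use YFP-NOG1-1, because it is normally nucleolar and its release should require RPL24C removal.
2. Score increased background-subtracted cytosolic intensity at fixed settings. Evidence is limited, so let variation among solvent controls set the cutoff.
3. Confirm RPL24C, NOG1-1 and BUD20 enrichment in cytosolic 60S fractions by mass spectrometry, because other maturation defects could mimic a hit.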